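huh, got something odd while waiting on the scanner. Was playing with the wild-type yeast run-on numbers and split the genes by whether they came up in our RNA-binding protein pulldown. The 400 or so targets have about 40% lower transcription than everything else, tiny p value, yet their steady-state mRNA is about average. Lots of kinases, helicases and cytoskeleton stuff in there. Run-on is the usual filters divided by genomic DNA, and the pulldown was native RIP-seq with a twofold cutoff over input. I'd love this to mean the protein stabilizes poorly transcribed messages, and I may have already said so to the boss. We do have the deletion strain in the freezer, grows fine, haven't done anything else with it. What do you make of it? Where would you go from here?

My bet is gene length. Kinases, helicases and cytoskeletal genes tend to be long, native RIP often favors long mRNAs, and filter run-on can read low for long genes even after division by genomic DNA, probably because labeling is skewed toward 3′ ends. Together, those could produce your whole result, tiny p value included.

1. Plot log run-on against log ORF length, with targets colored, then compare targets with nontargets matched for length, probe design and mRNA level. If the gap vanishes, it gives you no evidence for stabilization.
2. Repeat the comparison with public NET-seq or Pol II ChIP density from matching conditions. A gap found only in run-on points to the filters. To check yours, convert log2 run-on and ChIP to z-scores and fit lowess curves against length, separately for each probe design. If run-on falls more steeply, subtract the difference between the curves from the run-on scores and retest. Check published metabolic labeling half-lives too, where your idea predicts that targets last about 1.7 times as long.
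3. If it survives, thaw the deletion. Compare decay with wild type for about six targets and six matched controls, in triplicate, using a 4-thiouracil chase and qPCR. Targets should selectively decay faster. Steady-state levels alone won't settle it, because transcription can compensate. Add a mock RIP if you lack one.

If the targets are stable but unaffected by the deletion, the protein may simply bind stable messages, or a paralog may cover for it. Normal growth tells you little either way.

Meanwhile, tell the boss, "The targets look like long genes, so I'm checking that before we get attached to stabilization."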